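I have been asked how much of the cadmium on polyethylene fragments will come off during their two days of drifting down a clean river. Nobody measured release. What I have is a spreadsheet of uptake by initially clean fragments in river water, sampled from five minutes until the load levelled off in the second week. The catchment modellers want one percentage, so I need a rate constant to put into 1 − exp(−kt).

A hasty answer could have the cadmium leaving far too soon. Early uptake is boosted while diffusion layers form inside the plastic, and an exponential pinned to zero compensates by inflating k, sometimes tenfold, while still looking convincing. I will therefore drop (0,0) and fit the load as q = qe − (qe − q0)exp(−kt), with qe the plateau and q0 free to absorb that burst. Keeping the origin would bring much of the bias back. Since k may still be off about twofold, I will also calculate release with it halved and doubled.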